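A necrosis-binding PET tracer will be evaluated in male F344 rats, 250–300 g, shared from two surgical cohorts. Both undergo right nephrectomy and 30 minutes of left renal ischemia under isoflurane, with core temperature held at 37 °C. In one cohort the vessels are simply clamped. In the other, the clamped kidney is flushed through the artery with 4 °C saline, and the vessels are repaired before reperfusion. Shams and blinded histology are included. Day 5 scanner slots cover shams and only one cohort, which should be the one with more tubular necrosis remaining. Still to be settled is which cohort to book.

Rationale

Cooling slows ATP depletion, which at first sight makes the simply clamped kidney the more necrotic one. That expectation, however, depends on the flushed kidney staying cold. No ice bath or continuous cold perfusion is described, and a rat kidney weighs only about a gram. Lying in an animal held at 37 °C, it should regain much of its heat within minutes, including while the vessels are being repaired. Much of the 30 minutes is therefore likely to be warm ischemia in both cohorts, leaving only partial protection from the flush.

The flush has other consequences. Washing out blood may reduce medullary congestion, but saline is unbuffered and lacks the impermeant solutes that limit cell swelling in preservation fluids. Cannulation, perfusion pressure and repair of very small vessels also bring risks of endothelial damage, spasm, narrowing and thrombosis. These can impair flow well after the clamp is released, whereas simple clamping leaves an intact artery and a comparatively prompt reperfusion.

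The imaging day determines how much this matters. Thirty minutes of clamping in a rat usually produces a moderate, recoverable injury, with necrosis peaking over the first day or two. By day 5, much of the dead epithelium has been shed and the tubules are being relined. Removal of the other kidney favours that recovery, although it applies to both cohorts and cannot separate them. What remains for the tracer to bind will depend heavily on continuing injury and delayed clearance, both more plausible behind a repaired artery. Poor perfusion could also limit tracer delivery, but patchy injury should remain accessible unless the vessel occludes.

The slots will be booked for the flushed and repaired cohort, with shams. This is a moderately confident choice, somewhat better than even, because brief cooling and clean surgery could still reverse the order. Arterial patency will be confirmed by Doppler before scanning, so that a wholly infarcted, unperfused kidney is not mistaken for tracer failure.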